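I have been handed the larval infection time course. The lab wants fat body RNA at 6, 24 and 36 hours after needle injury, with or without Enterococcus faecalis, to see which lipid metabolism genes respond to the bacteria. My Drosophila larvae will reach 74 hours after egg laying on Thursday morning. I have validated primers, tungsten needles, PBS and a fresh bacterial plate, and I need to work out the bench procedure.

What I need most is undamaged fat body. My instinct is to prick in PBS, but these larvae are pressurized, and gut and fat body often burst out in buffer, however fine the needle. I will therefore puncture under mineral oil.

I'll put 50 µL on about eight layers of parafilm. Rinsed larvae for infection get a brief dip in bacteria at OD600 10 first, since the coating still infects under oil. Sterile and unwounded groups go straight into clean oil. I'll prick the side of abdominal segment 7 or 8 with a tip of about 1 µm. Every group then spends ten minutes in oil on ice before going onto food.

The support for oil is only qualitative, so I'll pilot it, counting protrusions after the hold and survivors next day. Larvae with protruding tissue get discarded, and wounded ones need a melanized clot to be sampled.

Wounding alone can shift lipid transcripts, so each time point needs both controls. I'll verify infection by comparing 16S rRNA, normalized to a host transcript, against uninfected larvae.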